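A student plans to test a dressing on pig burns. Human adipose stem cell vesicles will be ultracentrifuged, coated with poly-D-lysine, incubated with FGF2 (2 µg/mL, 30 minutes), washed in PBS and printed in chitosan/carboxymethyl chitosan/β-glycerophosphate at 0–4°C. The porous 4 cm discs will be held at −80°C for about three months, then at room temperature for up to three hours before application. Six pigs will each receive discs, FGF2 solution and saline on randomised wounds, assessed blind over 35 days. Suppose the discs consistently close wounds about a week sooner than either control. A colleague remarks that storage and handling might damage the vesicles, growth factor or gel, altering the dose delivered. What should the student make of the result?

For storage damage to undermine this result, it would have to make the discs look better than they are. Vesicle rupture, aggregation or loss of FGF2 activity would most likely weaken them. Large losses are also unlikely, since three months at −80°C is ordinary storage for vesicles and growth factors, and three hours at room temperature is brief beside the days the dressing spends on a warm wound. Freezing may alter the gel's pores and release rate, but the discs all follow the same routine, so any such change is part of the product being tested. The exact dose delivered need not be known to see that it was enough.

The comparison itself is strong. Each pig carries all three treatments, wounds are randomised, assessment is blind, and a consistent week's advantage is substantial in a 35-day study. The student should conclude that the complete dressing, stored and handled as described, closes these pig burns about a week sooner than FGF2 solution or saline.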